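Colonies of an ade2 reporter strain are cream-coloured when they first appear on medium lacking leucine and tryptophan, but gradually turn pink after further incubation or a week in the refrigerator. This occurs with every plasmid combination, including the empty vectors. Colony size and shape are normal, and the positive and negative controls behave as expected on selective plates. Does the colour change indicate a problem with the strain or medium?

No, this is normal for an ade2 strain, and you can carry on with both the strain and the medium.

The cells initially use the adenine supplied in the plate, so young colonies are cream. As it runs low, they switch on their own adenine synthesis, which stalls at the Ade2 step. The intermediate that accumulates is converted to a red pigment in the vacuole, and the colour deepens with age, even in the refrigerator. Medium lacking leucine and tryptophan selects only for the two plasmids, so the cells grow without needing to express the ADE2 reporter. Pairs that activate it strongly often stay paler, although they too can develop some colour.

A few habits will keep things straightforward:

- Score interactions by growth on the selective plates at a fixed time, usually three to five days at 30 °C, alongside your controls. Colour on -Leu/-Trp depends too much on age and crowding to be a reliable measure.
- Use pink colonies as you would cream ones. Sealed plates keep for about a month at 4 °C, but restreak for two or three days before an important assay so that all the cells start in a similar state.
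- If you prefer paler colonies, raise the adenine hemisulfate in your -Leu/-Trp medium to about 100 mg/L, and use YPDA for the untransformed strain. Keep the supplement out of any plates that select for ADE2.
- For fluorescence microscopy or flow cytometry, use log-phase cells grown with extra adenine, because the pigment is autofluorescent.

The colour is also a handy check on your stock. If an occasional colony stays pure white among pink neighbours of the same age, pick one of the pink ones. Small white colonies are often respiratory-deficient petites, while normal-sized ones may have acquired a mutation that affects the adenine pathway or switches on the reporter.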